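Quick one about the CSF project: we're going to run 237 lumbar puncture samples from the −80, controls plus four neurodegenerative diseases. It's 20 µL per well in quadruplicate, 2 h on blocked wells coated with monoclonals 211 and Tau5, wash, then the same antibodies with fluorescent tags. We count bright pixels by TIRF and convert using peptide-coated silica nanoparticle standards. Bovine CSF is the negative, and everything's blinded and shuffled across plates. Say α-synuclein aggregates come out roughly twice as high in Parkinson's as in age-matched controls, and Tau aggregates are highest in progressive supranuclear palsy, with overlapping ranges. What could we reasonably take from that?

The first thing I'd ask is whether ordinary monomer could explain it, since CSF contains far more monomer than aggregate and total Tau varies between diseases. But you're capturing and detecting with the same monoclonal, so a captured monomer has no free epitope for the probe, and counting only bright pixels further favours multimers. Blinding and shuffling make plate effects an unlikely explanation too. The pattern also helps: general stickiness or antibody bridging should lift both channels together, whereas you'd have each protein raised in the disease where it's known to accumulate.

The concentrations will be in nanoparticle equivalents, which is fine for comparing groups, and the overlap limits what any one person's value can tell you.

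So, provided the differences hold statistically with donors as the replicates, I'd take them at face value. On average, Parkinson's CSF has about twice the α-synuclein aggregate signal of controls, and Tau aggregates are highest in progressive supranuclear palsy. Both are credible group-level biomarkers, though neither would diagnose an individual on its own.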